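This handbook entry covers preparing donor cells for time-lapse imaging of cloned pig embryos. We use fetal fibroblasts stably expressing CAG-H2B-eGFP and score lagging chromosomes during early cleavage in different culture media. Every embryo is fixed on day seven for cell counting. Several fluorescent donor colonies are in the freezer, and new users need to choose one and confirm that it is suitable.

This construct is a concern when pigs are reared, because severe neurological disease can emerge at three to five months, probably from surplus histone fusion. Such projects call for a lower-expressing ACTB knock-in. Our embryos are all fixed within a week, so that disease cannot arise and the existing cells are appropriate.

1. Thaw early-passage colonies and check their growth and karyotypes, because abnormal donors would inflate segregation errors.
2. Choose a colony with uniform, clearly visible nuclear fluorescence. Good signal permits gentler illumination.
3. Use that colony for every medium, and divide each oocyte batch among the groups, so that neither source confounds the comparison.
4. Include embryos cloned from unlabeled cells, to reveal any effect of the labeled donors on cleavage or blastocyst formation.
5. Image at the lowest exposure that resolves chromosomes, and leave some labeled embryos unimaged to detect light damage.
6. Score the recordings blind to medium, then fix and counterstain with DAPI, which gives a nuclear count independent of reporter expression.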